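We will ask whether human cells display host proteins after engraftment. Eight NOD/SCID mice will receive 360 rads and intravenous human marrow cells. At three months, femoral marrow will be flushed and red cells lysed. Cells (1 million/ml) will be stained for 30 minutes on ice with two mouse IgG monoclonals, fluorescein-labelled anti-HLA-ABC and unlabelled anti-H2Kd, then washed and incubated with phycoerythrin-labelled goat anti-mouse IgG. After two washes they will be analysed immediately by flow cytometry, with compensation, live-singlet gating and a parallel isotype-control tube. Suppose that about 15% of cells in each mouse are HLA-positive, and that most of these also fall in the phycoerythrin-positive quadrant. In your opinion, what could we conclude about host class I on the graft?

Let's draw one human cell carrying no mouse protein at all and take it through the stain. First, its HLA gets coated with our fluorescein-labelled antibody, which is a mouse IgG. Then we add phycoerythrin-labelled goat anti-mouse IgG. That secondary recognises both primaries, and the fluorescein doesn't hide the anti-HLA from it. Our ordinary human cell is now double-positive. Since HLA is abundant, we should expect a strong signal, probably along a diagonal, easily enough to account for the whole result.

Would our controls warn us? Isotype antibodies don't bind HLA, so a tube replacing both primaries leaves the secondary little to find and looks clean. Compensation and singlet gating won't help either, because both dyes really are on the same cell.

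We might also wonder about cross-species recognition or nonspecific sticking. With well-characterised monoclonals on live cells, these should be minor, and they would have to affect most human cells to explain our pattern. The secondary does that just by working properly.

So we can conclude that roughly 15% of the recovered cells are human, but nothing about host class I on them. Any real acquisition would be buried in the artefact. We can confirm the problem by omitting only anti-H2Kd, which should leave the double-positives largely in place. Then we should restain using directly conjugated anti-H2Kd, Fc block and no secondary, with unengrafted human cells and a fresh human and mouse cell mixture as controls. H2Kd staining above those backgrounds would support display of host class I.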